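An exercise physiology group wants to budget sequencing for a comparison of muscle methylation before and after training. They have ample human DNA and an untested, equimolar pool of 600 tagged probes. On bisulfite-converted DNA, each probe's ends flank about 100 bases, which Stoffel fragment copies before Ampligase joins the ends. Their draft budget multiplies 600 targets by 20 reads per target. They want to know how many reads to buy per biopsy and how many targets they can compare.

The budget follows from what becomes a read. An inversion probe can yield a correct circle, an empty circle or a chimera, and all can amplify. If N is total reads, f is the insert fraction and s is one target's share of inserts, that target's expected depth is N × f × s. Reaching 20 reads therefore takes about N = 20/(f × s). The draft assumes that f is one and all shares are equal.

Because f reflects competition between products, speeding up synthesis need not raise it. More dNTP can sharply lower it, for reasons not established, so Km cannot set the concentration.

Supply gives a lower bound. Maximum demand is genome copies × targets × gap length. With 100 ng, that is 30,000 × 600 × 100 nucleotides, or 3 fmol. Even 5 nM in 25 µL provides 125 fmol. We can thus start at 5–50 nM and give the slow fill time.

1. Prefer low-GC arms of about 28 nucleotides with few CpGs, replacing CpG-dense targets where feasible.
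2. Denature 100 ng of DNA with each probe at 25 pM. Hybridize at 54 °C and then 50 °C, for an hour each.
3. Bring to 25 µL with preheated mix, giving 50 nM dNTPs, 5 U Stoffel fragment, 1.25 U Ampligase, 0.5× Ampligase buffer, 1 mM NAD+ and 375 mM betaine.
4. Fill for 16 hours at 50 °C. Hotter or shorter fills tend to reduce f.
5. Check this locally, since evidence is sparse and labs disagree. Sequence the full pool at 5, 50 and 500 nM crossed with 50 and 53 °C.
6. Separate inserts from empty reads (under five bases between arms), unrelated reads and mixed-probe arms. Of the conditions with high f, select the one covering the most targets.
7. Collapse identifiers and verify methylation by an independent assay.

Finally, calculate N from the measured f and the smallest share worth retaining, allowing extra for duplicates. Shares are very uneven and some are zero, so plan to compare about 300 targets. If all 600 are required, consider multiplex amplicons.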